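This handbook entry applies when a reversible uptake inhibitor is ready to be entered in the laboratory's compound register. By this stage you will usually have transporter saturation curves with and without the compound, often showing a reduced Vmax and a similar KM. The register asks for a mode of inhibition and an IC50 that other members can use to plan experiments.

1. Enter "apparently noncompetitive" provisionally, because scatter easily masks a falling KM.
2. Collect parallel inhibition curves at 0.05, 1 and 5 times KM. Substrate can drive transporters inward, making inhibitors that favor this state around threefold stronger.
3. Keep uptake linear and preincubations identical, so that timing cannot distort the comparison.
4. Calculate IC50(low)/IC50(high) with confidence limits. A ratio clearly above 1 reveals an uncompetitive component, while narrow limits around 1 support constant potency.
5. Register each IC50 with its substrate concentration, since evidence is too sparse for a standard correction.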